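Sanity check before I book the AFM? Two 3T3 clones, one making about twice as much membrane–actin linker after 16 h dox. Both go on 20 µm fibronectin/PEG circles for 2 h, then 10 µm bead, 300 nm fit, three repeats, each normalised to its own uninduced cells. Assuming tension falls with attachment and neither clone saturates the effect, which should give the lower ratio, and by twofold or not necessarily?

The fibronectin circles limit spreading and hold cells in a similar dome shape, so the force slope over the first 300 nm mainly reports cortical tension. Dividing by each clone's uninduced value then removes its baseline differences.

Adhesion does influence the cortex, so could patterning itself create the gap? Induction would have to substantially change how cells engage the pattern. Here every group gets the same ligand, area and two hours, and you're probing the top of the cell, away from the adhesions. That shared contribution is unlikely to create or reverse the ranking.

So the clone making more linker should give the lower ratio, but not necessarily by twofold. Twice the linker needn't mean twice the effect, and even a perfectly linear response doubles the drop, which generally doesn't halve the ratio. For example, if the weaker clone falls 20% to 0.8, the stronger would fall 40% to 0.6, making the ratios only about 1.3-fold apart. Go ahead and book it.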